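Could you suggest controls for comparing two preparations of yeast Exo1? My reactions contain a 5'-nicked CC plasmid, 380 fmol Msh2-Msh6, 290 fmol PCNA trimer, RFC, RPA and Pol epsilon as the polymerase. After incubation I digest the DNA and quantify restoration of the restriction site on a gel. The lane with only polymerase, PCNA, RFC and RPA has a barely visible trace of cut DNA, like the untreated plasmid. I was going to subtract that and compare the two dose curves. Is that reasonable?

Yes, that subtraction is fine. It becomes misleading when abundant Pol delta restores the site by strand displacement. A slight molar excess of Msh2-Msh6 over PCNA nearly eliminates that signal through its PCNA interaction, so the polymerase-only lane overstates the background in the other tubes.

You are using Pol epsilon, which does not displace the nicked strand. There is no displacement product for Msh2-Msh6 to suppress, and your faint signal matches the starting plasmid.

Make one master mix and run the same dilution series of each Exo1 preparation, with replicates. Include the usual omissions of Exo1 and of Msh2-Msh6 to establish that repair depends on both. For each lane, divide the summed intensity of the two product bands by the total DNA intensity, then subtract the fraction cut in your polymerase-only blank.

Plot corrected yield against the amount of Exo1 and compare slopes where the response is roughly linear, since saturated reactions can hide a weaker preparation. You do not need an extra PCNA titration to interpret these lanes.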